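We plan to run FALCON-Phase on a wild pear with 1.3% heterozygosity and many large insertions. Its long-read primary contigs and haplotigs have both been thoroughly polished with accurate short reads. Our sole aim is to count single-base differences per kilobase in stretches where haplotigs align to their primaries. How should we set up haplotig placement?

Long-read errors posing as variants would be the usual concern, but your polishing addresses that.

What catches my eye is a step that keeps material only if it matches something else. Such a step misleads when the rejected part holds some of what you are measuring. FALCON-Phase cuts each haplotig back to its aligned span, so in a genome like yours it can drop megabases of haplotype-specific ends and make genes seem absent.

Your rate, however, is defined on aligned stretches. An end that doesn't align contributes neither differences nor kilobases, whether it is kept or dropped. Use the default placement, mince and phase as usual, then align the unzip-style haplotigs to the phased primaries and divide substitutions by aligned length.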